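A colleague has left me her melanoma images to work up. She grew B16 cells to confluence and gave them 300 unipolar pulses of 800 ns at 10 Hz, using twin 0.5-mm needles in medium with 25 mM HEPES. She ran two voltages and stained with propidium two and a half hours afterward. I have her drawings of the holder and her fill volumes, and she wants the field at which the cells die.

A rushed answer of voltage divided by needle spacing would get the field wrong, since it falls steeply with distance from each needle. I need the ordinary simulation, read at the lesion boundary. Is there any reason to distrust that here?

Twin thin needles would worry me with lethal pulses lasting around 100 µs or more. Gas can then insulate the cathode and change the field unpredictably, and I would repeat the work with a thicker one. But hers last 800 ns, and such needles are suitable at 10 µs or less. Her timing is also fine. A day's delay can let cell loss and regrowth narrow the lesion and push the estimate up, whereas she stained inside the 2–4-hour window. I can use the images as they are.

First, I'll build her needles, well, and liquid depth in the solver and apply 1 V. I'll export the field 5 µm off the bottom, at the level of the cells.

Second, I'll confirm that the boundaries lie about 0.3–1 mm from the electrode. Her medium was already well buffered.

Third, I'll take the radius r from the middle of the anode to the boundary, at 90 degrees to the line through both needles. I'll stay on the anode side because cells sometimes peel by the cathode.

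Fourth, I'll multiply each well's voltage by the computed field per volt at r. That product is the threshold.

Finally, I'll compare her two voltages. The higher should give a larger lesion and the same threshold. I'll also run her train over a thermochromic sheet to check for warming.

Labs don't all agree on these rules of thumb, so I'll glance at the cathode during that run and check the staining window for B16 in spare wells. My report will specify 300 pulses of 800 ns at 10 Hz and say that tissue would need its own validation.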